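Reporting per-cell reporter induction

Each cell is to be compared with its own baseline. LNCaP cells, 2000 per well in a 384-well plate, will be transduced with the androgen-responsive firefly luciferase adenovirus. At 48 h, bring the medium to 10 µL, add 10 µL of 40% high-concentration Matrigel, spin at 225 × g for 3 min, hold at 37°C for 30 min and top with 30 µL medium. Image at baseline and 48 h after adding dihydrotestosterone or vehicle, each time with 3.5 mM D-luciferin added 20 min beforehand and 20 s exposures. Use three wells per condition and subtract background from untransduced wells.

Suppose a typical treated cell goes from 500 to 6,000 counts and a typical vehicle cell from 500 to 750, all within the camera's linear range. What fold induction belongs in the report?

Comparing a cell with itself cancels fixed differences, such as viral dose and optical position, but leaves anything that changes over 48 hours. Reporter expression may still be rising, and cell size and medium condition also change. Vehicle cells share these influences, and their 1.5-fold rise measures the combined drift.

The gel could delay luciferin delivery, but it is only about 20% Matrigel and mostly water. A small molecule crosses a layer of one to two millimetres in roughly tens of minutes to an hour, so equilibration may be incomplete at 20 minutes. However, the dose is generous, and timing and geometry match between sessions and groups. Any shortfall should largely cancel, as should shared ageing of the gel. A substantial bias would require dihydrotestosterone itself to alter substrate access markedly, which is unlikely.

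Taking the counts as background-subtracted, the treated cell rises 6,000/500, or 12-fold, and the vehicle cell 750/500, or 1.5-fold. The induction attributable to dihydrotestosterone is therefore 12/1.5, or eightfold. The report should give eightfold relative to vehicle, with the 12-fold and 1.5-fold changes from baseline alongside, calculated per cell and summarised by well.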